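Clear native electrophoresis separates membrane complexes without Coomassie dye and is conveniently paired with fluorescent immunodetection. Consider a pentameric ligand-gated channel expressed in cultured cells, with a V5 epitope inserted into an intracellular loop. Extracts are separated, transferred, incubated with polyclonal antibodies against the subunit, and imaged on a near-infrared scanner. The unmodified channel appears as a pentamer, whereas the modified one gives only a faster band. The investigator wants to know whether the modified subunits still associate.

However linear its response, the scanner measures bound antibody. Epitopes available on a free subunit may be buried in the pentamer, and the insertion may destroy those that remain exposed. A bright lower band therefore gives no assurance that a pentamer would be visible.

Once delivery and solubility are established, the same extract should be blotted twice, for the subunit and for V5. Each antibody is titrated on native material, alongside untagged channel, untransfected cells and a functional construct tagged elsewhere. A specific pentamer band on either blot demonstrates some assembly. Because V5 can also escape detection, function must be measured separately, here by recording agonist-evoked currents.

Impaired assembly or stability is supported when both probes find only smaller species and currents change correspondingly. If currents persist without a pentamer band, denaturing the lane in a second SDS dimension before probing may expose hidden protein, although this is a reasoned extension rather than a validated remedy. How often native blots mislead is unknown, so each construct needs its own checks.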